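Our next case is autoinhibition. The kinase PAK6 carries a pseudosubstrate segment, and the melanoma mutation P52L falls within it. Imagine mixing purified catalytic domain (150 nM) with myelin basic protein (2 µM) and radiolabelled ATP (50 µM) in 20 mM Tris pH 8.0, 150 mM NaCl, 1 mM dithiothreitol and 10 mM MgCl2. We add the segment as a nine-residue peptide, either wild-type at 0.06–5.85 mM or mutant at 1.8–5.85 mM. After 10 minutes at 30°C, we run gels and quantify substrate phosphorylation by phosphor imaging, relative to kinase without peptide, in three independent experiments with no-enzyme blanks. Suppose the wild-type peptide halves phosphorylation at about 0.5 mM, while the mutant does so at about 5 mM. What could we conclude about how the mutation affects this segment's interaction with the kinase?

The tenfold shift looks like weaker binding, but I want to know what else arrives with millimolar peptide. Synthetic peptides usually come lyophilised from trifluoroacetic acid, and no neutralisation is mentioned. Trifluoroacetate paired with arginine or lysine is essentially just salt, which matters little beside 150 mM NaCl. However, protonated carboxyl groups, the amino terminus and residual acid could release roughly one to three protons per peptide.

The 20 mM Tris at pH 8.0 contains only about 9 mM free base. At 0.5 mM peptide, I would be adding around 1 mM acid, which barely matters. At 5 mM, I would be adding roughly 5–15 mM, enough to consume most or all of that base and potentially take the pH below 6. That could halve kinase activity without any binding, and neither the no-enzyme blanks nor the peptide-free reference would reveal it.

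I would conclude that P52L weakens inhibition by this segment, consistent with impaired pseudosubstrate binding. However, tenfold is only an approximate lower limit, because the mutant may have no specific inhibitory activity at all. Before claiming residual binding or an affinity ratio, I would check the reaction pH at the top dose and repeat with neutralised stocks, stronger buffer and a scrambled peptide.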